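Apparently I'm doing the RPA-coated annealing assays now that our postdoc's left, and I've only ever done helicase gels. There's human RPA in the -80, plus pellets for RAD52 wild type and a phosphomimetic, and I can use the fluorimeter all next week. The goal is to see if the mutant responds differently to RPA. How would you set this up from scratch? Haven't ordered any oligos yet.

I'd use a FRET annealing assay and compare each protein's rate with and without RPA. Order two complementary, HPLC-purified 70-mers (short strands can hide RPA stimulation) with little secondary structure, one with 5' Cy3 and the other with 3' Cy5, plus unlabelled versions.

Purify both proteins identically, including a shallow Resource S gradient (0.2 to 0.6 M NaCl, pH 7.0). RAD52 can form open rings and later-eluting closed rings that respond poorly to RPA, so different proportions could mimic a mutant effect. Not every lab sees both, so check your peaks by negative-stain EM and compare matching forms, ideally open.

- Start with 5 nM of each strand in 30 mM Tris-acetate pH 7.5, 30 mM KCl, 5 mM magnesium acetate, 1 mM DTT and 0.1 mg/ml BSA at 25°C.
- Coat the strands separately for five minutes with one RPA per 20 to 25 nucleotides. Add RAD52 to one, then mix to start.
- Excite at 530 nm and follow 565 and 670 nm for ten minutes.
- Titrate RAD52 from 10 to 300 nM monomer, since excess inhibits, then vary RPA from zero to twice saturation.
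- Include no-RAD52, donor-only and pre-annealed controls. RPA alone should nearly stop spontaneous annealing, which also checks your stock.

Compare the ratio of initial rates with and without RPA across three independent runs, so a generally weaker mutant doesn't look RPA-specific. Lower the DNA if reactions outrun your mixing.

Order today, as labelled oligos and the preps could eat your booking. If they do, stop reactions with excess unlabelled strand, SDS and proteinase K, and run your usual native helicase gel.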